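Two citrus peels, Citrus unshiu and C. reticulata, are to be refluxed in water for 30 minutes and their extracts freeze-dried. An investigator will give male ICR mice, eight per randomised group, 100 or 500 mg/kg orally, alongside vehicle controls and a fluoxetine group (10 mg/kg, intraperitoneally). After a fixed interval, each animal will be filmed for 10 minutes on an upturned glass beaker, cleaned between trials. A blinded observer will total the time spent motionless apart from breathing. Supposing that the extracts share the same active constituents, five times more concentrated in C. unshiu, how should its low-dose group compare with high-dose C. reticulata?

The two groups should spend about the same time motionless. If the active constituents are five times more concentrated in the C. unshiu extract, then 100 mg/kg of it supplies the same active dose as 500 mg/kg of the C. reticulata extract.

For illustration, if the constituents made up 5% of one dried extract and 1% of the other, both groups would receive 5 mg/kg. The route, the interval before testing and the scoring are the same, so exposure and behaviour should be similar. This does not require a linear dose-response relationship, because the two groups sit at the same point on the curve whatever its shape. The C. reticulata group receives more inactive material, but the extra is only roughly 12 mg for a 30 g mouse, and there is no particular reason to expect that much water-soluble peel material to alter absorption or movement appreciably.

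The upturned beaker acts as an elevated open platform, where mice freeze in response to the stress of height and exposure. If the shared dose is effective against that response, both groups should freeze less than vehicle controls, and by a similar amount. Fluoxetine provides a reference for the assay's responsiveness, but its different route has no bearing on the comparison between the two orally dosed groups.

Across the four extract groups, the relative active doses are 1 for low-dose C. reticulata, 5 for both high-dose C. reticulata and low-dose C. unshiu, and 25 for high-dose C. unshiu. If the effect grows with dose over this range, freezing should decline in that order, possibly levelling off at the top. With eight mice per group, the two matched means will not be identical, but they should differ only by ordinary sampling variation.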